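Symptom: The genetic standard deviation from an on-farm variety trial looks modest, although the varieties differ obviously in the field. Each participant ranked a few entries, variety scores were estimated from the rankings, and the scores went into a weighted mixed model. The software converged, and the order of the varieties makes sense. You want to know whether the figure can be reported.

Likely cause: Ranks reveal distance only when a weaker entry sometimes beats a stronger one. Entries with few such upsets get huge variances, so weighting effectively drops both ends of the distribution. Expect underestimation when genetic SD reaches about twice residual SD and replicates are few. Convergence and a sensible order do not rule it out.

Diagnosis: Plot each score's quasi-variance, an error variance that barely depends on the reference variety, against the score. A mild U is normal, but soaring ends are a warning. List entries that always came first or last, since they have no finite estimate. Then simulate your layout, rank the values and repeat both fits, recording bias and failures. Include true SDs above your estimate, which may itself be low.

Remedy: Add farms or publish only the order. Deleting extreme entries also narrows the spread, and no general correction factor is available. Allow roughly 30 farms per variety below a ratio of two, and possibly more than 100 above it. These guides rest on limited single-environment simulations.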